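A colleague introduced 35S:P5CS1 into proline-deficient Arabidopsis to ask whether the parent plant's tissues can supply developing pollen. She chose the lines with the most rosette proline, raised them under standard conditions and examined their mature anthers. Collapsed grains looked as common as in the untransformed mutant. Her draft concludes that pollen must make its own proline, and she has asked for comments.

The draft has not shown that these flowers contained extra proline. P5CS expression from 35S can shut down around flowering, so standard watering biases the test toward a negative answer. Screening out such lines may leave none.

I recommend repeating the experiment with 100 mM NaCl (5.84 g per liter), applied twice weekly from the start of flowering onward, which can restore floral proline. Include wild type, mutant and transgenics under both watering regimes, since salt also induces native P5CS1. Assay at least three inflorescence samples per group. A negative result counts only if salted transgenics hold clearly more proline than salted mutants and nearly as much as unstressed wild type. The treatment rests on one laboratory's work, so this verification is essential.

She should examine flowers formed during treatment, reduce the salt if wild-type pollen deteriorates, and check the expression pattern with promoter-GUS. Crosses onto wild type will test mutant allele transmission. Rescue may still fail, but her broad conclusion also requires a tapetum driver and a pollen-specific positive control.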